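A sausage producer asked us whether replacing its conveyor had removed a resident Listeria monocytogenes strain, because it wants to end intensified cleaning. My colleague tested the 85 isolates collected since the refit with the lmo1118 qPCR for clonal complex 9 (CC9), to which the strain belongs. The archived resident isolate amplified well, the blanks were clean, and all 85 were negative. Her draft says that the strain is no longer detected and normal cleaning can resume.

The cleaning recommendation should wait. This run shows that one gene went undetected. A resident clone can include members with and without lmo1118, probably because flanking insertion sequences delete it, and the survivors of the refit could be those without it. The archived control cannot test that possibility.

Establish what the 85 isolates actually are. List the other complexes recorded at the factory and calibrate their assays on known positives and negatives at comparable DNA concentrations. Put each Ct limit just above the early group of true positives, since a published limit may admit late signals from the wrong complex. Work from the commonest complex downward, setting aside only convincing positives.

Confirm the species of everything left, including isolates with intermediate signals, and sequence it. Add a few of those set aside to verify their assignments. Compare each genome with the archived strain, and search the reads of any match for lmo1118 to separate deletion from PCR failure. A close genomic match means the strain is still present. Any unassigned isolate left unsequenced must be reported as unresolved.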